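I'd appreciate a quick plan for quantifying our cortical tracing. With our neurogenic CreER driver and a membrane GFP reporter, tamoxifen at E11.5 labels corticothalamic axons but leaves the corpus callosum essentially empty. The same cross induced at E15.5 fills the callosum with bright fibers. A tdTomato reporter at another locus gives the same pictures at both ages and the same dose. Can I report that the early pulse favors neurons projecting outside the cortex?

Yes. An empty tract misleads when the reporter cannot display the neurons that supply it, which is why one tests it on those neurons and repeats the induction with another reporter. Your late pulse shows that callosal axons are readily visible, and the second locus confirms the early pattern.

Go ahead with ordinary quantification. Image matched sections at fixed settings, subtract background, and measure labeled axon area in the callosum and thalamus. Compare induction ages using one value per region per animal, accounting for litter. Report the early preference as real. You need no further crosses.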